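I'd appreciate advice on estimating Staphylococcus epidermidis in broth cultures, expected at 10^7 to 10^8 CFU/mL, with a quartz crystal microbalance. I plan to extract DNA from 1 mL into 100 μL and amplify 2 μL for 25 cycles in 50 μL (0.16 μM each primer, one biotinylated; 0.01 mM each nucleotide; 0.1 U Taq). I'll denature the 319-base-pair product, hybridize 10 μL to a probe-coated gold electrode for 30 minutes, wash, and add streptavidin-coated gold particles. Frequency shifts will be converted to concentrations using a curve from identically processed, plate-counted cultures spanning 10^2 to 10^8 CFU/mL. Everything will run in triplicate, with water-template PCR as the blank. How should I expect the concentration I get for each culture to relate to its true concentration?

Suppose the blanks are flat and the triplicates agree, yet the concentrations prove wrong. Identically processed standards cancel consistent losses in extraction and hybridization, but they cannot restore information lost when different inputs give nearly the same output. The step to examine is therefore the endpoint PCR.

With complete recovery, 2 μL of extract contains about 2 × 10^5 to 2 × 10^6 genomes. Twenty-five doublings would yield roughly 10 to 100 pmol of product, or more for a multicopy target. The reaction contains only 8 pmol of each primer and 2 nmol of total nucleotide, the latter enough for about 3 pmol of a 319-base-pair duplex. The enzyme is tighter still: 0.1 U of Taq nominally makes roughly 0.05 pmol of product per minute. Both ends of the expected range should thus leave exponential growth at around cycle 15 to 20. After that, accumulation is at best linear, and a tenfold difference in input shrinks to perhaps a few tens of percent in product. Poor recovery would delay this, but losses would have to approach a hundredfold or more to avoid it.

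The sensor may compress the difference further, because probe sites and room for gold particles are finite. The water blank reveals neither limit, and a plateau makes triplicates look especially consistent. The standards would show flattening at the top, but a single line fitted from 10^2 to 10^8 could conceal it.

The estimates should therefore track the true concentrations poorly. Cultures at 10^7 and 10^8 CFU/mL will probably give similar shifts, with the densest underestimated by a linear fit, so the result is best read as a lower bound. Cultures should be diluted about 1,000-fold and 10,000-fold before extraction and read only against the demonstrably rising part of the curve. Agreement between the two dilution-corrected values would show that the measurement is within range.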